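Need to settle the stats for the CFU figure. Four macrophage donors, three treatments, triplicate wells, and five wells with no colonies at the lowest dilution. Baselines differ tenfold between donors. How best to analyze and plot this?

Analyze log10 CFU with donor as the experimental unit, so n is four. Average the logged triplicates for each donor and treatment, then run an ANOVA with treatment and donor as factors. Blocking on donor handles the tenfold baseline differences. Use Dunnett's test for comparisons with control, or Tukey's if all pairs matter, and report log reductions with 95% confidence intervals. Avoid the Wilcoxon test, which cannot give a two-sided p below 0.125 with four pairs.

The five blank wells are below the detection limit, which is one colony scaled for dilution and the fraction of lysate plated. Set them to that limit, which understates killing if they're treated wells, and check that the conclusion holds at half and a tenth of it. If it changes, or they cluster in one treatment, use a censored regression on the well data, accounting for donor and for wells sharing a donor and treatment. If a whole triplicate is blank, report that reduction as "at least" the calculated value.

Plot treatments along the x axis and CFU on a log axis, with one color per donor and lines joining each donor's means. Show individual wells faintly, with open symbols for the blanks on a dotted detection limit line. A second panel showing log reductions and their intervals makes the effect easy to see.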